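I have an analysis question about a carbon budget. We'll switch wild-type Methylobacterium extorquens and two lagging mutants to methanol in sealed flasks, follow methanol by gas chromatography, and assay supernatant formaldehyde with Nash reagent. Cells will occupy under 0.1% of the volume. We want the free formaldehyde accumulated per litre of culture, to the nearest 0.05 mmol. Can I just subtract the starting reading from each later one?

Best answer: You are sampling only one side of a membrane, which raises the question of what's on the other. A compound can collect outside because cells are overfull or because they retain it poorly. That is why a lagging mutant with formaldehyde-rich medium may be perfectly viable and normal inside.

Your mutants may well differ in this way, but it matters only if you make claims about the cell interior, and you want a total. Even 5 mM inside cells occupying 0.1% of the volume adds just 0.005 mmol per litre, a tenth of your resolution.

So yes, convert the readings with standards made in your medium, subtract each flask's starting value, and enter the difference in the budget as net free formaldehyde.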